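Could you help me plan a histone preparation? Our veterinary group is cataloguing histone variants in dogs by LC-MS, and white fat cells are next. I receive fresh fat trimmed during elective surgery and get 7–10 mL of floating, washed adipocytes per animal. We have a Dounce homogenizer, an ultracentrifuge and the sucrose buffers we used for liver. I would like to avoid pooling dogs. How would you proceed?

Leave the sucrose buffers on the shelf. Purifying nuclei helps with protein-rich liver, but fat cells have little cytoplasm to remove, and bypassing that step may double or triple your yield.

Dounce the drained cells immediately in 0.33 M sulfuric acid, starting with equal volumes. Float off the oil at 250 × g, keeping both sediment and aqueous phase. Rotate those together for two hours at 4°C, ultracentrifuge, and precipitate the supernatant with 25% trichloroacetic acid. Add chromatography for thorough variant coverage.

I am extrapolating from human cells, so first blot H3 in matching fractions of input and extract.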